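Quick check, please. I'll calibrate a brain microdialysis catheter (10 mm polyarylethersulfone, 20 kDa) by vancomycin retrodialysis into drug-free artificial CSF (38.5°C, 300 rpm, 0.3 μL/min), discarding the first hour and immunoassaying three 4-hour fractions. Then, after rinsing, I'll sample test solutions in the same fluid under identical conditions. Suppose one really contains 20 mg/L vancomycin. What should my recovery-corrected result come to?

Let's start with what retrodialysis relies on. It works for small, stable, freely dissolved molecules that diffuse passively and meet the same resistance in both directions. Vancomycin is larger than many drugs, at about 1.45 kDa, but is water-soluble and well below the 20 kDa cutoff. Its slower diffusion reduces loss and gain equally.

Could the two directions still differ? Binding to the membrane or tubing would look like extra loss during calibration and reduce gain during sampling, making us underestimate. To read 16 instead of 20 mg/L, we would need something like 80% loss but only 64% gain, sustained over hours. That is unlikely for a hydrophilic drug on this relatively low-binding membrane, and initial binding would tend to show as drift across our three fractions. With the same fluid, temperature, stirring and flow, we also have no protein binding, tissue clearance or appreciable osmotic gradient to break the symmetry.

What about leftover calibration drug? We rinse, then discard 18 µL in the first hour, which exceeds a typical outlet volume of a few microlitres. Any remainder should contribute little to 72 µL fractions.

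So we should get about 20 mg/L, within ordinary assay error. We calculate recovery as (inlet − outlet)/inlet during retrodialysis, then divide the test dialysate concentration by it. If recovery were 80%, for example, we would collect about 16 mg/L and correct it to 20 mg/L.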